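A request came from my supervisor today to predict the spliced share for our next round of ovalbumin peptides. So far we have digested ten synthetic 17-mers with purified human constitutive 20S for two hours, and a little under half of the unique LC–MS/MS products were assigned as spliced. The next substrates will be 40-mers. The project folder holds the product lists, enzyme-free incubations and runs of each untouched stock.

Most people would count the possible fragment pairings and predict a rise. I should expect a fall. A 40-mer still has just two ends, and end fragments, needing only one cut, probably feed splicing preferentially. The extra interior mostly contributes ordinary cleavage products.

I need trustworthy lists first. Subtracting enzyme-free hits leaves behind false splices cut from synthesis impurities, so I will search the stock runs for faulty chains, particularly deletions, and strike out products bearing their junctions. Anything we plan to pursue must reappear from independently synthesized substrate.

Then I will mark products containing residue 1 or 17, in either splice partner, as terminal and flag unclear cases. Their spliced fraction is T, and that of the remainder is I. My forecast is wT + (1 − w)I, with w being the terminal proportion of the 40-mer products.

Using placeholders of T = 0.5, I = 0.13 and w = 0.1–0.3, I get about 17–24% of unique sequences. Evidence at this length is sparse, so I will request a pilot to measure w and see whether T and I hold.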